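Rapid Nanopore kits are designed to ready DNA for sequencing in minutes. Topping up with extra extract can backfire, however, because the buffer from one extraction system reportedly impedes the reaction, perhaps through the azide it contains.

Mass spectrometrists meet something similar when proteins sprayed from heavy water almost vanish from negative-ion spectra, probably because attached sodium divides their signal. The mechanisms differ, but each time the accompanying liquid spoils the measurement.

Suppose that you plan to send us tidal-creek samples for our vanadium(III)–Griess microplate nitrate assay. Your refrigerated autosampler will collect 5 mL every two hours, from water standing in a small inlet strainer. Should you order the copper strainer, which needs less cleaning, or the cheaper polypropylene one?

Your samples would soak in hardware that our standards never touch. If they pick up an inhibitor there, our calibration will translate weak signal into low concentration. Here, copper is the counterpart of the buffer or heavy water. Vanadium reduces it to Cu(I), which apparently destroys the diazonium intermediate needed for colour, so we suspect your creek would look falsely poor in nitrate.

Please order polypropylene and clean it regularly. Copper intakes lower field analyser readings by 20–40% with vanadium. Interference starts near 2 µM copper, which mesh can exceed in a few millilitres within ten minutes. Requesting cadmium reduction is no escape, since estuarine losses can reach 90% while clean standards look normal. Include simultaneous bottles collected away from the inlet so that we can check agreement.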